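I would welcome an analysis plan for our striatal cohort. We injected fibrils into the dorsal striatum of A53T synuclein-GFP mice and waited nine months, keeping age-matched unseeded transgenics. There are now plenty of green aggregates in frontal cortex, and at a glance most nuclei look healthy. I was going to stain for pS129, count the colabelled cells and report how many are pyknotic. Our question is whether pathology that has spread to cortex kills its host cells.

Let GFP morphology decide which cells enter the count. A few inclusions are pS129-negative, and their hosts are often pyknotic, so counting colabelled cells understates death. The size of that bias is poorly established and needs measuring in your cohort.

1. Acquire stacks of DAPI, native GFP and far-red pS129, adding GFAP, NeuN or Iba1 in red on successive sections.
2. Switch off the pS129 display. Choose fields and accept intense compact or flame-shaped aggregates exceeding size and brightness limits from your unseeded mice.
3. Find each host nucleus in 3D, then grade pyknosis, pS129 and cell type separately, excluding nothing for absent staining.
4. Give the pyknotic proportion of all hosts per mouse, then stratify by phosphorylation and cell type.
5. Back up the negative calls with anti-GFP in another channel, ubiquitin and TUNEL.

Be cautious about those healthy nuclei. Affected neurons may last only about a week, while astrocytes persist for months and can dominate late pathology. That pattern comes from cortical seeding in one line, so check your own cell mix before concluding that spread is harmless.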